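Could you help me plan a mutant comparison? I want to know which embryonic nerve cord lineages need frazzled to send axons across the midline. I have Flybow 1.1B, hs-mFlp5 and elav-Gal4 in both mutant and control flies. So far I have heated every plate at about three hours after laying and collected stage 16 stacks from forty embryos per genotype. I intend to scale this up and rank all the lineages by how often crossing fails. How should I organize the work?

Add a stage 11 cohort for each genotype before scaling up. Your schedule assumes that neuroblasts inherit a color switched in the neuroectoderm, but the switch apparently comes after they delaminate, frequently after they have divided once. About one lineage in five would probably be too rare to rank.

1. Let each cross lay for an hour at 25°C, and assign plates to an early or a late cohort. Each plate gets one shock.
2. Heat early plates 2.5–3.5 hours after laying (stages 5–8) and late plates at 6–7 hours (stage 11).
3. Try 28 minutes in 37°C water with the agar plates sealed. Tune this until you can trace clones individually, and treat both genotypes alike.
4. Transfer to 14.5°C to restrain further recombination. Early plates need 16–18 hours there, then 5.5 hours at 25°C to boost fluorescence. Late plates need 20 hours, then 2 hours at 25°C.
5. Take live stacks at stages 16–17, orienting yourself by the default GFP.
6. Assign lineages from cluster position and remaining projections, consulting dye-labeled references. Lean on position in mutants, whose axons may stray.
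7. Score early lineages from early plates. Score NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4 from late plates. Always compare genotypes within the same lineage and cohort.
8. Keep a running table of recoveries, and shift the shock toward the delamination of any lineage that lags.

Be careful about scoring an absent axon as a defect. First-born neurons often lack the clone's color even in controls. You may never see aCC, pCC or TB included, and RP2 only occasionally. If those cells matter, fill single neuroectodermal cells with DiI.

The evidence for this timing is indirect, so let your table guide adjustments. Some lineages, particularly NB5-5, may escape both windows. Report those as unassessed.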